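Seven neurons in each half of a fly larva's brain make insulin and regulate growth. I've been reading that VGAT-Gal4, a genetic switch supposedly confined to GABA-releasing neurons, operates in these too, so their effects may be attributed to the wrong class. Any group defined by one tag can acquire strangers, along with their traits.

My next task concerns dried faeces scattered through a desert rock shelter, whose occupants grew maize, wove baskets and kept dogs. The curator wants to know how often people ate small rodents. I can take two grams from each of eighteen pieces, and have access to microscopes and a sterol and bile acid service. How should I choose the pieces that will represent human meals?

Lipids would be the obvious tag, but they could admit dogs much as the fly switch admits insulin cells. Rodents that a dog caught would then appear on the human menu. There is a little evidence from prehistoric Britain that coprolites with human lipids can carry plentiful dog DNA, though the reason is unresolved. For desert material that is only a suspicion, which an unrelated identifier should test.

I won't let a human profile decide the producer. Before interpreting any meals, I'll shotgun sequence DNA from 0.25 g of each interior, including pieces without visible bone. I'll compare dog and human reads with blanks and shelter sediment, check for age-related damage, and consult the gut microbes in case someone ate dog. I'll use pieces that are human by both methods, and withhold dog-dominated ones as possibly canine.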